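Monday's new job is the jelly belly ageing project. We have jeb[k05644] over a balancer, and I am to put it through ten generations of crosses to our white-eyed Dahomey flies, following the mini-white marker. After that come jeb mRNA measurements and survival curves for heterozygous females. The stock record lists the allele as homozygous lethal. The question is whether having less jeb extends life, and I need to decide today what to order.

Junction primers come first, one in the P element and one in flanking jeb DNA. Simply collecting the reddest virgins would be a mistake, because this stock can split into orange and red derivatives as linked insertions recombine apart. Orange carries the jeb allele, and red alone is a second insertion. Each is homozygous lethal, so that check tells me nothing.

I still need to verify this in our copy, and I won't assume that paler is right for other stocks. Each generation I'll sort same-age, same-sex flies, breed every shade separately and then genotype the parents. Transposon-internal and genomic reactions go alongside, with the starting stock and Dahomey as references. Junction-positive flies could retain both elements, so I'll cross until one pigmented shade remains and confirm again.

For qPCR I'll budget six biological replicates, since a drop of roughly a quarter is only 0.4 cycles. Raised jeb would send me straight back to genotyping. Survival gets compared with white-eyed sisters, and the red line stays as an extra control.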